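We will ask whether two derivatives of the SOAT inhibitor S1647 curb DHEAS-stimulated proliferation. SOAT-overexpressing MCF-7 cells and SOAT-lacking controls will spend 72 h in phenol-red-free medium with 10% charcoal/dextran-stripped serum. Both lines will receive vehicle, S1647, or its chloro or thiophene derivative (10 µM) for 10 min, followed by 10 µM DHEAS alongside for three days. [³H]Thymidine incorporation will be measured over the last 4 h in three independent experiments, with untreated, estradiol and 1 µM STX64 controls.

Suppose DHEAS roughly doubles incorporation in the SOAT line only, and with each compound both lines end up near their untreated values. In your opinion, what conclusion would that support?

Let's ask what thymidine incorporation relies on. It tracks DNA synthesis in dividing cells, provided treatment doesn't separately disturb thymidine uptake or cell health. MCF-7 cells suit the method, but three days with 10 µM inhibitor could plausibly violate that condition.

How large would such an effect need to be? To cancel a doubling, it would have to roughly halve incorporation. We would then expect the SOAT-lacking cells to fall to about half their untreated value too, yet they stay put. Toxicity confined to the SOAT line, and landing at baseline for all three compounds, is a strained explanation. We can reasonably dismiss both general toxicity and interference with labelling.

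We also rely on growth reporting transport, although DHEAS must be desulfated and converted to estrogenic products after entry. A compound blocking sulfatase or estrogen signalling could give the same pattern. However, the response requires SOAT and these are derivatives of a SOAT inhibitor, so reduced uptake is the simpler reading. Testing each compound with estradiol, or measuring uptake directly, would sharpen that assignment.

We would conclude that both derivatives, like S1647, essentially abolish SOAT-dependent, DHEAS-stimulated proliferation at 10 µM without appreciably suppressing basal DNA synthesis, most likely by blocking DHEAS uptake. Because all three return to baseline at this one concentration, ranking their potency would need dose-response curves.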